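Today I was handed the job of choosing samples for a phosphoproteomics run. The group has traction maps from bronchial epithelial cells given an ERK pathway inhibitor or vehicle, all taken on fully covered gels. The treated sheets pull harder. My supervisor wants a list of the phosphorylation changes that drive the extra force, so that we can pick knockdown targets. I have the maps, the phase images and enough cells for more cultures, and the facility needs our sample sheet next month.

Before I hunt for the source of extra force, I need to know which group moved. Control sheets can shed well over half their traction between 80% coverage and closure. If our treated cells just stay at a middle level, they could be the weaker group before closure, and I would be searching for an activation when the thing to explain is a missing decline. Our closed-sheet maps cannot distinguish these possibilities. The evidence for such reversals is slim and the mechanism unknown, so I will test our cells.

I need vehicle and inhibitor, each at roughly 80% and completely closed. First I'll pilot seeding so that all four are ready together with identical culture time and exposure, plating extra cells if the drug slows division. A few coverages in between should show where the controls turn. Then I'll run three gels per condition on three independent occasions, or more if the pilot scatters widely. Cell pairs would not tell me what sheets do.

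For each field I'll log coverage, cells per area and T = sqrt(mean(tx² + ty²)), using the two traction components under cells only and fixed reconstruction settings. Any remaining hole disqualifies a field from the closed group.

I'll average to gels, then to experiments, and take E = ln(T_inhibitor / T_vehicle) in each state. E_closed − E_open, with its confidence interval across experiments, tells me whether the effect depends on state.

The deciding plot is absolute T against coverage. I'll only believe a flat treated line if its interval is tight and it clears the noise floor. I'll also plot T against density, in case reduced crowding contributes.

If only the controls drop, I'll submit all four conditions and prioritize sites that change on closure in controls but stay put under the drug. If treated cells pull harder by a similar factor in both states, the original comparison is easier to defend. The sample sheet waits for that plot.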